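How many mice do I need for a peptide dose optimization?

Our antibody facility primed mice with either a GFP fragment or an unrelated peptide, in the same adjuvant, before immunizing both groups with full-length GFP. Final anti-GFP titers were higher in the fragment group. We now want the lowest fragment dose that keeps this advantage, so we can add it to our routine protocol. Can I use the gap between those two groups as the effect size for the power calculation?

That gap may not be a benefit at all. An unrelated peptide can cut the later antibody response to roughly a third, even with no homology and no detectable response after priming. You could end up optimizing an injection that does nothing.

First run fragment (T), unrelated peptide (C) and adjuvant alone (A) concurrently, followed by identical GFP immunizations. On mean log10 titers, T − C = (T − A) + (A − C). Only T − A represents a gain from the fragment, and your existing data cannot isolate it.

For 80% power, allow about 16s²/d² mice per arm, where s is the standard deviation of log titers and d is the smallest worthwhile log gain. Assuming s = 0.3 and d = 0.3 gives 16, plus extra for multiple comparisons. Use ANOVA with Tukey intervals.

Optimize the dose only if T exceeds both A and C, and base that plan on T − A. If T sits close to A with C below them, your control suppressed the response. Evidence on how often this happens is thin, so measure A instead of discounting your gap by three.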